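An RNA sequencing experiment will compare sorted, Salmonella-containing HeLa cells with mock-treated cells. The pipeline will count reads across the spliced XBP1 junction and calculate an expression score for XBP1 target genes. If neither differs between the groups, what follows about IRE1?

Junction reads come from transcripts that were cut and rejoined, and the target score reflects the protein those transcripts encode. Both numbers therefore track one IRE1 output. In Salmonella-infected epithelial cells, that output can remain flat while IRE1 is phosphorylated and signals to JNK, so a separate measurement is needed. Since labs report differing results, check your own infections by blotting parallel lysates from 1 hour onward and comparing phospho-IRE1/total IRE1 with mock. Without those blots, report unchanged XBP1 output and leave IRE1's status open.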